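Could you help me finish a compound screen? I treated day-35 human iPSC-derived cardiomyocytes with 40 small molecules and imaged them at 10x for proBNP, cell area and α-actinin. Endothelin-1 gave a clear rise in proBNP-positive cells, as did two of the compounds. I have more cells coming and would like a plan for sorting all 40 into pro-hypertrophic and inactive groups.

The usual plan confirms only imaging hits, but proBNP staining and 10x morphology can both miss compounds that raise NPPA or NPPB mRNA two- to fivefold. Run qPCR for both genes on all 40 after 24 hours, ideally across four differentiations. Include vehicle, endothelin-1 and a moderate control, 10 nM bryostatin-1. Call a compound inactive only if both positive controls respond and both genes' upper confidence limits fall below a threshold set from vehicle variability. Do not require enlargement, because even endothelin-1 can leave cell area unchanged and reduce detected fiber area.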